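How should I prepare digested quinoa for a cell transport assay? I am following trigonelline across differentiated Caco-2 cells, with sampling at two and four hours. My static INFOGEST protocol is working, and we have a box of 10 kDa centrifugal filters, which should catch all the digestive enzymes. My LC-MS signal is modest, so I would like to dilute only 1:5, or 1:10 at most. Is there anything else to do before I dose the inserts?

Best answer: Order 3 kDa filters. Although 10 kDa retains the intact enzymes, its filtrate can sharply reduce transepithelial electrical resistance (TEER) at 1:10, usually while MTT viability stays normal. Trigonelline slipping between living cells would then look like good absorption. A 3 kDa filtrate generally leaves the barrier intact at that dilution, possibly because small bile micelles and active enzyme fragments are retained, though that explanation is untested.

Digest water alongside your quinoa and treat both identically. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C. Spin the supernatant through the 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Measure trigonelline before and after this spin to check for losses. Pass the filtrate through a 0.22 µm filter and store it at −80°C.

Dilute 1:10 in serum-free, phenol red-free DMEM and apply to washed monolayers. If DMEM interferes with detection, revalidate the barrier in whichever simpler buffer you choose.

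Run a pilot at both two and four hours, because passing at one time does not guarantee passing at the other. Read TEER immediately before and after exposure, including medium-only wells, since washing itself can shift resistance.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both normalized TEER and viability must reach 80% of control. A failing water digest points to leftover digestive fluid components, while failure of quinoa alone points to something it released. Dilute further in either case.

Some foods tolerate 1:5 and others do not, so use it only if yours passes. Centrifuging or snap-freezing alone will not help your signal, as you should expect to need about 1:40.

These dilutions rest on limited evidence, and other labs report mixed results, so let your own pilot decide.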